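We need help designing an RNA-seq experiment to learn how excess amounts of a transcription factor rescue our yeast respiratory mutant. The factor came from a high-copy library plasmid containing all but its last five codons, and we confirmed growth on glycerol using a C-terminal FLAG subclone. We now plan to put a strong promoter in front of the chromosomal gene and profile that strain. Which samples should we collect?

Those five missing codons mean the library protein reads into vector sequence. FLAG also changes that end, so both rescues could depend on an abnormal terminus, which your planned strain would lack.

Before collecting anything, sequence both junctions and translate to the first stop. Then test the complete, untagged gene, with native flanks in the same vector, beside both plasmids and empty vector on one glycerol plate. If it rescues comparably, build your strain, confirm its rescue, and profile it against its parent. Otherwise, rebuild and verify the suppressing variant, then profile it against the untagged construct.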